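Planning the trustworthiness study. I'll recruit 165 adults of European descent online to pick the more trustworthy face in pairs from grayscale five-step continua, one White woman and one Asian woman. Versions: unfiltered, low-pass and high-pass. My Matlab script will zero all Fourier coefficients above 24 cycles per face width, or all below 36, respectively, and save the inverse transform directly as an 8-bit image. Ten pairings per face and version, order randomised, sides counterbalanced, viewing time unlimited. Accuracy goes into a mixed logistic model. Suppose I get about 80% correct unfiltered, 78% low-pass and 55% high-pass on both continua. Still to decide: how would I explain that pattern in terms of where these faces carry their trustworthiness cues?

The zero-frequency Fourier coefficient holds an image's mean brightness. My low-pass filter keeps it, so those faces will be blurred but about as bright as the originals. Zeroing everything below 36 cycles per face width removes it, leaving small positive and negative values centred on zero. An 8-bit image cannot store negatives, so saving directly will clip roughly half the pixels to black. On the original intensity scale, most of the rest will be nearly black, because faces have little energy at high frequencies.

Could that darkness account for the drop in accuracy? A small brightness shift would hardly matter with unlimited viewing, but this is a change from a normally lit face to faint traces on black, viewed on uncontrolled home screens. It affects only the high-pass condition and pushes it towards the 50% chance level. Clipping also discards the dark half of each edge and introduces new frequencies, so the images are no longer purely high-pass. Randomisation and counterbalancing cannot help, and both continua would agree because both pass through the same script.

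I therefore couldn't take 80%, 78% and 55% to mean that trustworthiness cues lie mainly in low frequencies. The 78% would show that information below 24 cycles per face width is enough for nearly normal performance with these two faces. The 55% would leave open whether fine detail lacks the cues or participants simply couldn't see it.

Before recruiting, I'll add the original mean back to the high-pass images in floating point, match mean luminance and RMS contrast across versions at a level that avoids clipping, and only then convert to 8-bit. I'll inspect the saved files and their histograms. If high-pass accuracy stays near chance with those corrected stimuli, I can argue that coarse structure carries most of the usable signal in these faces.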